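A pass mark modelled on typical cases throws out real ones that lack the typical feature.

Genome assemblers bridge gaps with overlapping sequence fragments. A fragment representing a repeat can end in sequence from just one of its locations, so its tip mismatches elsewhere. Demanding agreement to the very end rejects true bridges.

Metabolite software infers a compound's mass from several related ions. On some instruments, the default intensity filter keeps the main ion but deletes its faint companions, leaving a real compound without a mass. Both rules discard evidence before anyone inspects it.

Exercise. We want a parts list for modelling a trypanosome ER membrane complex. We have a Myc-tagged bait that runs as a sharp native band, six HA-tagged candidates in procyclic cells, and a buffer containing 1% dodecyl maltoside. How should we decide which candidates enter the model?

Solution. Any single entry requirement risks excluding atypical members. The tempting one is that each candidate must pull down the bait in return. Like the fragment with a mismatched tip, a real subunit can fail, perhaps because its tag is buried. Like the faint ion, it would vanish unnoticed, leaving the model short of parts. Labs' results are mixed, so check both directions in your complex.

Let native co-migration lead, and never let a failed reverse pull-down veto membership. Run candidates beside the bait and untagged cells, since anti-HA alone can give a band near 720 kDa. Accept reproducible co-migration plus specific co-precipitation in either direction. If a native band is missing, titrate the detergent down before retagging or excluding the candidate, because detergent can strip one subunit from an otherwise intact complex.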